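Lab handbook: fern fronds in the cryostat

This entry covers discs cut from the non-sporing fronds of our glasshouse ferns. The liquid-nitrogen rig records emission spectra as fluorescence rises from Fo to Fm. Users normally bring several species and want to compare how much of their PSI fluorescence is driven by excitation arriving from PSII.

The customary choice is to read PSI at 735 nm, or beyond 760 nm to avoid PSII, but both count PSII's long emission tail as spillover. That tail outlives the PSI band.

1. Give thirty minutes of weak far-red light before freezing, because spillover depends on the starting state.

2. On replicate discs, collect Fm and R = Fv/Fm at 690 nm and in 10 nm steps over 730–780 nm. **Read PSI where R is smallest**, because PSII contributes least there. Check every fern, since the usual 750 nm comes from flowering plants.

3. Fit R = γ·R690 + (1 − γ)·RI over 730–780 nm, with γ = (a + bλ)/Fm(λ), because a PSII share, γ, always remains. Solve for a, b and RI, which is PSI's own Fv/Fm.

4. Require a reproduced trough, RI under every R, and γ within zero to R/R690, to exclude impossible solutions.

5. Report spillover at the minimum as (R/R690 − γ)/(1 − γ). Include results for a gently curving tail and for γ = 0–0.20, because the share is not measured directly.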